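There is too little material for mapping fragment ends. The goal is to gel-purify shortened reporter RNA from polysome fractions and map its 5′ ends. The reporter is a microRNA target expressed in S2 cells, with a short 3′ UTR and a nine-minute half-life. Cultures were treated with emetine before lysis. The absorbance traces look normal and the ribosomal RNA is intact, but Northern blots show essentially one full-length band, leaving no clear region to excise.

The likely cause is that transcription continued until harvest, replenishing the full-length RNA that dominates the blot. Emetine holds ribosomes in place but does not stop that supply, and loading more RNA leaves the proportions unchanged. Before mapping anything, enrich the fragments by stopping transcription for about one half-life and only then freezing the ribosomes.

1. Add actinomycin D to 5 µg/mL and wait nine minutes, so that existing transcripts enter decay without being replaced. Avoid a long wait. The full-length fraction remaining is roughly 2^(−t/half-life), so nine minutes costs half and thirty-six costs about 94%.
2. Add emetine to 100 µg/mL, leaving the actinomycin D in place. Harvest ten minutes later.
3. Lyse in hypotonic buffer with 0.2% Triton X-100, clear the extract and separate it on a 15–40% sucrose gradient.
4. Probe separately for the 5′ and 3′ parts of the coding region. Your candidates are shortened polysomal species seen only with the 3′ probe.
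5. Compare with a shorter wait and with emetine alone, because support for the timing is qualitative and comes mainly from one reporter. Keep the condition with the best ratio of fragments to full-length RNA and enough signal to work with.
6. Confirm that actinomycin D leaves the polysome absorbance profile unchanged.
7. In a parallel culture, replace emetine with 2 µg/mL harringtonine for five minutes. A shift to lighter fractions indicates that sedimentation reflects active translation.
8. Check that a reporter with a mutated microRNA site gives far fewer fragments.
9. Scale up the chosen condition, excise the region containing the candidates and map their ends.

Report the ends as coming from deliberately enriched material, whose abundance gives neither steady-state levels nor decay rates. If you later use a construct with a long UTR, expect fragments to be harder to separate from full-length RNA.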